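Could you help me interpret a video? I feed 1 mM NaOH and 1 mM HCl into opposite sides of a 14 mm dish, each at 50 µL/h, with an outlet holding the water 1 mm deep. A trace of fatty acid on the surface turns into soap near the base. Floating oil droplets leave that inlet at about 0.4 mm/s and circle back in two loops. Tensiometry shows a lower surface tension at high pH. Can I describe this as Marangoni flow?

Yes. Molar feeds can drive such loops without any surfactant, possibly through buoyancy, and circulation must then be attributed separately from droplet clustering. Your feeds are only millimolar, so they differ from water by roughly 0.04 kg/m³ at most. For depth h, width L and viscosity μ, the buoyant speed Δρgh³/(48μL) is below 1 µm/s, and pumping gives about 1 µm/s. Both are hundreds of times too slow. Go ahead and map the surface velocities, and report Marangoni flow from the soap-rich region toward higher surface tension.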